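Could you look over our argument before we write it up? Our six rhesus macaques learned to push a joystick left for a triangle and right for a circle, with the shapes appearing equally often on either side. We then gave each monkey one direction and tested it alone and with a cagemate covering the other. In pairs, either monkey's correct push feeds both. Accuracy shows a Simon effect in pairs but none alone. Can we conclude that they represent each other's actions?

Not yet, because nothing in their training taught them to leave the joystick still. A monkey that always pushes gets 50% at both compatibility levels, which could create your solo null and even a significant interaction. I would proceed as follows.

1. For every monkey and condition, compare push rates for the assigned and unassigned shapes. If both are near 100% alone, your control failed. If withholding is already selective, skip retraining.
2. Otherwise, reward correct pushing and withholding with centered shapes, starting with forced-correct trials and then allowing errors.
3. Build from a one-second hold to your full window, advancing after two consecutive 40-trial blocks at 80% correct.
4. Rerun both conditions, verifying that withholding persists. Counterbalance solo sessions with and without food for withholding, since the rewarded version matches your paired payoff.
5. Compare compatibility effects with a binomial mixed model.

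A solo effect would show that the cagemate is unnecessary. Findings vary among labs, so let your retest decide. If the control failed and you cannot retest, report that these data cannot establish co-representation.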